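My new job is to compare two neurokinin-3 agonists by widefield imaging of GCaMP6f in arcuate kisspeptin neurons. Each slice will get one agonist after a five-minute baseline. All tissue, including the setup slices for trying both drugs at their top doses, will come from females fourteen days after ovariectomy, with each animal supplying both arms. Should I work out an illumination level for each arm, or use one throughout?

Two groups sharing one camera range makes me pause. If something has shifted the resting signal in one group, light that suits the other can clip its peaks or leave it in the noise. Gonadectomy can do that to these very neurons, making them several times brighter than in intact mice.

But that needs a difference in hormonal state, either between the arms or between setup and experiment. I have neither. Every mouse has the same surgery and the same interval, and the arms share animals. Nor can the agonists affect baselines recorded before they arrive. Separate light levels would have no systematic difference to correct.

I'll use one level throughout, chosen on the setup slices in the ordinary way, and compare the agonists within animals.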